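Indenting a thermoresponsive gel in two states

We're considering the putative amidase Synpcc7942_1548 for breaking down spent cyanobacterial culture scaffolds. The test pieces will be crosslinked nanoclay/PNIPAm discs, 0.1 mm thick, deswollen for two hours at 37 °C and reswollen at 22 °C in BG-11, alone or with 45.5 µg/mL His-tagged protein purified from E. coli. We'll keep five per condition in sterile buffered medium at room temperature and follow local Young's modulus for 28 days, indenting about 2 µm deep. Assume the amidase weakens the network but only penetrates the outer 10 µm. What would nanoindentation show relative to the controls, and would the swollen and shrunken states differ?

Treated discs should show a lower local Young's modulus than controls, with the gap growing while the enzyme stays active. A 2 µm indent with a small tip mainly samples the weakened outer 10 µm, although the intact core will mute the drop somewhat.

Could E. coli proteins carried through purification cause the softening instead? They would have to attack a synthetic carbon backbone, its hindered isopropylamide groups or its clay crosslinks. Ordinary host proteases and other hydrolases are not suited to these, and even at 90% purity all contaminants together would total only about 5 µg/mL. They are an implausible cause.

Expect surface softening from the amidase, then, with the bulk largely intact. Both groups will be much stiffer when indented shrunken at 37 °C than swollen at 22 °C, because PNIPAm collapses above about 32 °C. Treated discs should be softer in either state, though collapse thins the damaged layer and adds chain contacts, which may narrow the relative gap. Compare each with controls at the same temperature.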